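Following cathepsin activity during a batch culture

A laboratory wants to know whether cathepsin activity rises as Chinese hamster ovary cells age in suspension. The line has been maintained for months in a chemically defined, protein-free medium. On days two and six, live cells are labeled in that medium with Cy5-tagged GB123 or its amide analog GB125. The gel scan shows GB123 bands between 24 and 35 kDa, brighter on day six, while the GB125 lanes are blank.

Before interpreting such a gel, consider what else the probe encountered. When cells are labeled in serum, non-quenched Cy5 probes can associate with albumin without a warhead reaction. The signal survives electrophoresis as a strong band near 66 kDa in both the active and amide lanes, and it inflates lane totals. These cells, however, were grown and labeled in protein-free medium. There is no serum albumin to carry over, so the blank amide lanes are just what one would expect, and the ordinary analysis applies.

1. Take equal numbers of viable cells from replicate cultures on each day. Pretreat them for one hour with 0.1% DMSO or 50 µM JPM-OEt, so that dependence on protease activity can be tested.
2. Add GB123 or GB125 at 1 µM for four hours. Keep one sample with vehicle alone to reveal any native fluorescence.
3. Wash and lyse the cells, measure protein, and denature the lysates in reducing sample buffer. Store the early samples frozen so that both days can be run together.
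4. Load equal amounts of protein, run the gel, and scan all of it for Cy5 at a setting that saturates no band.
5. Confirm that the vehicle and amide lanes are essentially empty and that JPM-OEt removes most of the GB123 signal.
6. Integrate each inhibitor-sensitive band, subtract nearby background, and normalize to a total protein stain.
7. Divide the day-six value by the day-two value for each band in each culture, and report the ratios with their spread.

If the controls behave as described, ratios consistently above one indicate more active cathepsin per unit of cell protein in the older cultures. No albumin correction or medium-only lane is needed. Nor is there a reason to change to a quenched probe, which could sacrifice the cathepsin B signal to solve a problem this experiment does not have.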